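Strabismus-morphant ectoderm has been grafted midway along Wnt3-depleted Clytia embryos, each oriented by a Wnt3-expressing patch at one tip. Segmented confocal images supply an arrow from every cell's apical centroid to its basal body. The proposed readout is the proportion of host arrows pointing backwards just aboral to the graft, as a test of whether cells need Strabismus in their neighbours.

Place the graft at the origin, with oral along +x. Undisturbed cells have θ = atan2(Δy, Δx) ≈ 0°. Count offsets under 1 µm separately as unpolarised.

An incompletely integrated graft can become an aboral pole even with Strabismus intact. Cells turn their aboral sides towards it and relay this outwards, so a cell at bearing φ has θ ≈ φ. This predicts 0° orally, ±90° laterally and 180° aborally.

Strabismus loss instead gives approximately 0°, 0° and 180°. The proposed readout thus samples a region where the explanations agree, while the flanks separate them.

Since the competing cause is physical, screen for it before seeing any arrows. Reconstruct actin in three dimensions without compression, and flag grafts that protrude, form rosettes or have smooth, elongated-cell margins compared with ungrafted ectoderm. Report their frequency by treatment. Compare only unflagged knockdown and control grafts, using per-embryo circular means and spreads for each region.

Record source distance too, because nearby Wnt3 can suppress the knockdown's reversal. These idealised angles have limited experimental support, so test them in flat mosaics made by single-blastomere injection.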